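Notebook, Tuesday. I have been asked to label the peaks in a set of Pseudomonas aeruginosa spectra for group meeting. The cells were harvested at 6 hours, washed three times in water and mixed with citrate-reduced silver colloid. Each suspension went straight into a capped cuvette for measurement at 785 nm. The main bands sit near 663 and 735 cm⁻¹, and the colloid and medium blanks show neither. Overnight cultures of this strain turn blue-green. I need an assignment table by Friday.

My first thought is guanine- and adenine-related compounds, but does a pigment-producing strain call for more suspicion?

It would if these cells had been dried with the colloid. Drying kills many of them and appears to release what they held at harvest. Normally secreted pyocyanin can then swamp the spectrum despite thorough washing, particularly in late exponential phase, while contributing little from an older, visibly coloured culture. For dried spots I would need a growth series and an undried control before generalising.

These samples went directly into capped cuvettes and stayed wet. There was no drying step to empty the cells, and mixing with colloid alone is not expected to do the same thing. The 6-hour harvest is therefore no reason to predict a pigment spectrum here.

I will make the ordinary assignment. I will subtract the baseline, overlay the whole pattern with nucleobase standards measured wet on the same colloid, and label 663 cm⁻¹ as guanine-related and 735 cm⁻¹ as adenine-related if they agree. The caption will state that these were fresh suspensions.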